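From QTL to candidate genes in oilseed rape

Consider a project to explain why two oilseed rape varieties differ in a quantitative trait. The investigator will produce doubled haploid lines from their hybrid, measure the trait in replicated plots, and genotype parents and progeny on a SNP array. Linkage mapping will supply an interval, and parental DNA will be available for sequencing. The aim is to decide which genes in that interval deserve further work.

Before comparing alleles, establish that each parent has the segment. A duplicated A-subgenome segment can replace its C homoeologue, yet a SNP assigned to the missing DNA can segregate 1:1 and locate the QTL accurately. The warning lies in failed neighbouring markers, which ordinary filtering removes.

This is known for one A05-for-C05 replacement in homozygous material on the 60K array, and how widely it occurs remains unsettled. Signal from the A copy is the likely source of the clean call, but linked sequence outside the deletion could also supply it. The procedure depends on neither explanation.

1. Examine unfiltered genotypes for adjacent markers failing together in one parent and about half the lines. Assign each line a present or absent score from the block as a whole, disregarding occasional clean calls, and compare the trait between classes. Scattered failures in poor DNA call only for normal filtering or regenotyping.

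2. Amplify a site inside the block, away from cleanly calling probes, with primers that bind both subgenomes. Sanger sequence both parents. Redesign the primers unless the intact parent shows double peaks at several positions distinguishing A from C. One subgenome alone in the other parent supports loss, although it does not account for the clean call. Double peaks are inconclusive, as duplicated A sequence can contain C-type bases. In either case, proceed to depth.

3. Align the affected parent's long reads, at about tenfold coverage, to the intact parent's assembly. Exclude secondary alignments and divide regional depth by the chromosome average. Unaffected DNA gives about one, a replaced segment about zero, and its duplicated homoeologue about two.

4. Use subgenome-specific 15-mers to find where reads switch subgenome, then amplify and sequence both junctions. Related lines with identical marker failures may have different borders. Validate junction assays on known heterozygotes, which may be indistinguishable from homozygotes.

Where neighbouring markers call normally and both homoeologues have normal depth in both parents, proceed with allele comparison. Where a copy is missing, genotype its presence and treat lost and duplicated genes as candidates.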